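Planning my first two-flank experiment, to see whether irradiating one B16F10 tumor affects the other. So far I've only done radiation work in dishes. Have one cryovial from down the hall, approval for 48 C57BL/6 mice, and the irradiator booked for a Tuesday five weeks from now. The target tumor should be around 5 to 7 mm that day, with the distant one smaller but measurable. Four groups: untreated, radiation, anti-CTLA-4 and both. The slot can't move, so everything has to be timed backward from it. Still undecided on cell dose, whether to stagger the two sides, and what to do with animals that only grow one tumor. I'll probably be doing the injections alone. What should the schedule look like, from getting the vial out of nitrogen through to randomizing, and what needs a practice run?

I'd implant the target eight days before irradiation and the distant tumor two days later, then adjust from a pilot.

1. On day -35, thaw, order mice and book a helper. Test for mycoplasma and freeze backups from subconfluent flasks within the week.

2. Around day -25, pilot four acclimatized mice with 5 x 10^5 cells subcutaneously in 100 µL PBS, then 2.5 x 10^5 opposite two days later. Measure daily from day 5.

3. Use those mice to rehearse anesthesia, positioning and shielding. Have the physicist check dose at both sites, since scatter can mimic a distant effect.

4. On day -18, thaw a backup. Keep cultures below 70% confluence at every passage, pilot included, with separate flasks for each injection day. Pellets should be gray to white. Black suggests overgrown cells, which can give late or missing tumors despite high viability, so replace a culture that blackens. A second thaw around day -15 gives you a reserve.

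5. On days -8 and -6 (Monday and Wednesday), inject the remaining 44, shaved beforehand. Working alone, prepare two batches, keeping each on ice under an hour and remixing often.

6. On day -1, randomize by both tumor volumes, aiming for ten per group. Exclude single-tumor mice by a rule written beforehand, and agree a combined tumor burden endpoint.

If the pilot's distant tumors lag, inject both sides together, using 2 x 10^5 distally. Also settle fractionation now: 8 Gy on three consecutive days is common with anti-CTLA-4, but one slot means a single dose, typically 12 to 20 Gy.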